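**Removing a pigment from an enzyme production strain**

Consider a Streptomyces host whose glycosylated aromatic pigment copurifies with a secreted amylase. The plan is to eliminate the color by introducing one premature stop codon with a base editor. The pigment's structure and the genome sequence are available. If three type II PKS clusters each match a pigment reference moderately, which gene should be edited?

Choose the target by comparing each cluster's ketosynthase transcript in matched pigmented and unpigmented cultures, a local check needed because laboratories' results differ. Scores only shortlist. As with griseusin in Streptomyces, the producer can rank lower on every core gene while only a competitor's top hits include a related compound's cluster.

Search the genome by tblastn with enzymes for the pigment's distinctive sugar. A cluster uniquely combining those genes with a minimal PKS is provisionally the source of the entire pigment. If its expression follows color, edit its ketosynthase, then verify pigment loss and restoration by complementation.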